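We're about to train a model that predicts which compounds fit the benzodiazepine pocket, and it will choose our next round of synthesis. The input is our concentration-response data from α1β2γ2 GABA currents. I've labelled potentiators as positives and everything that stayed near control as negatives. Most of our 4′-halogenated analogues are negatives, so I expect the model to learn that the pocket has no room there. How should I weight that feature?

Check those labels before weighting anything. Your halogenated negatives may fit the pocket and potentiate while inhibition elsewhere cancels the gain, so the model could learn a clash that doesn't exist.

Record each negative again over 1–3000 nM with 3 µM flumazenil, and calculate I(GABA + flumazenil + compound)/I(GABA + flumazenil), corrected for rundown. Remove any from the negative class whose ratio falls reproducibly below 1 as concentration rises. Cancellation is only thinly documented, and compounds that stay flat may bind silently, so verify occupancy with a binding assay before training.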